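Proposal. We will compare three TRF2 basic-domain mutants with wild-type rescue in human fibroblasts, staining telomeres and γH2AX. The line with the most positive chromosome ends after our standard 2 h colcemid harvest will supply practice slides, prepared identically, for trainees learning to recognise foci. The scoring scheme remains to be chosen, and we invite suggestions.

Review. A short treatment is being applied to mutants that may respond unusually fast, which can mix newly made signal with what was already there. Some TRF2 substitutions apparently shorten the four-hour lag before mitotic deprotection, so that 2 h foci are wrongly credited to interphase.

That could well happen in these lines, but it misleads only someone who assigns the foci an origin. You want slides rich in foci, and will select and produce them under the same arrest. The best line is the same whenever its damage arises.

Use ordinary metaphase scoring. Count positive ends in 15 spreads per line at 2 h, in three biological replicates, and take the line with the highest mean.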